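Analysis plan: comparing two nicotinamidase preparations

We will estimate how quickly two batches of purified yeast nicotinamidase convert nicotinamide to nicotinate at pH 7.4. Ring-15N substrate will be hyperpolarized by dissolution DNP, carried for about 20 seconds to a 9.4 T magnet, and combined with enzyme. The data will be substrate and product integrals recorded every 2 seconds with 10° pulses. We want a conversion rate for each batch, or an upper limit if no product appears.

Ring-15N nicotinamide keeps its polarization through low fields in water at pH 12–13, but loses it within seconds at neutral pH. Transport in assay buffer would leave under 0.1% by exp(−t/T1), taking an indirect T1 estimate of 2.5 s. Absent product would then say nothing about either enzyme batch.

1. Transfer conditions will be fixed first. Base-free stock will be dissolved in ordinary water containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13, and the output must measure pH 12–13. The pKa of 3.35 does not justify a gentler medium, because lifetime keeps increasing far above it. We will omit D2O, which does not protect neutral samples and can be detrimental in base. No transfer magnet or protective additive is planned.
2. Since the supporting data are limited and other laboratories' findings are mixed, we will check survival locally at pH 7.4, 9 and 13. Unneutralized alkaline samples should show a line near 300 ppm with T1 near 30 s.
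3. Pretitrated acid will be mixed in at the magnet immediately before enzyme addition and acquisition. Even brief handling in the stray field can remove most of the signal, so timing will be standardized and final pH recorded.
4. Enzyme-free blanks will undergo identical handling. Poor mixing can create a second resonance, and alkali itself slowly produces nicotinate, so either could imitate activity. Authentic nicotinate will establish the product shift at assay pH.
5. Lifetimes at assay pH will be corrected with 1/T1 = 1/T1obs + ln(cos α)/TR, using α = 10° and TR = 2 s. We will fit conversion together with relaxation and pulse losses for both species, allowing for any nicotinate present initially.
6. Upper limits will be reported only when substrate signal is strong enough for product to have been detectable. Runs lacking substrate signal will count as delivery failures and prompt a pH check.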